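A signal that two different things can produce identifies neither. An intense feature in the X-ray spectrum of a two-iron enzyme may suggest an open core, but a lopsided closed core can give the same calculated intensity. Measuring that intensity more precisely cannot settle the structure.

Likewise, the gel band used to measure lipid attachment to the protein LC3B can include a soluble intermediate. Leaving out the attaching enzyme exposes it, because the band persists when no product can form. Each ambiguity needs a different kind of observation.

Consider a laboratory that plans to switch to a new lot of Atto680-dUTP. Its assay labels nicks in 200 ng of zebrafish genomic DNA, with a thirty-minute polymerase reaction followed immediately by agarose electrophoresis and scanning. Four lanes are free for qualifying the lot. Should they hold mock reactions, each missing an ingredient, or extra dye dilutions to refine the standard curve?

The assay equates fluorescence in one place with one product, and will overestimate that product if anything shares the place. Refining the curve resembles remeasuring the X-ray feature, as it improves the number without identifying its source. Omitting polymerase resembles omitting the attaching enzyme. Without that test, a change of lot could masquerade as increased damage.

Choose the mock reactions, because some Atto680-dUTP lots contain fluorescent impurities that migrate with genomic DNA. Run no-polymerase and no-DNA mixtures, each with and without passage through a P30 gel-filtration spin column. Use that column on every reaction before loading, unless the unpurified controls prove negligible beside the weakest sample.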